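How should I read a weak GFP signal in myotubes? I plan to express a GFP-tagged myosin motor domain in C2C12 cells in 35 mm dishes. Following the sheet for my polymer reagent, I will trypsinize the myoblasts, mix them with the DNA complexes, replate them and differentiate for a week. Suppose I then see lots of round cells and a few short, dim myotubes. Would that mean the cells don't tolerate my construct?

You couldn't conclude that. Transfecting C2C12 cells in suspension with a polymer can itself leave poor myotubes and little expression, even when the supplier recommends it. The poor differentiation has been judged only by eye, and nobody knows whether the complexes or the replating is responsible. Seeding two-thirds more cells doesn't rescue it.

Transfecting attached cells gives much better expression. Grow them to about 95% confluence. With GenJet, combine 2 µg DNA and 8 µL reagent in 200 µL serum-free DMEM per dish, and wait 15 minutes at room temperature. With another polymer, start from its own DNA ratio. Replace the culture medium with a separate 200 µL of serum-free DMEM, add the complexes, and incubate for 20 minutes at 37 °C. Keep the whole 400 µL, because the complexes alone give lower expression, probably through poor coverage. You can then add 2 mL warm growth medium for 3.5 hours, rinse, and differentiate.

Before redesigning anything, put the same plasmid onto attached cells and judge it there on day 7.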